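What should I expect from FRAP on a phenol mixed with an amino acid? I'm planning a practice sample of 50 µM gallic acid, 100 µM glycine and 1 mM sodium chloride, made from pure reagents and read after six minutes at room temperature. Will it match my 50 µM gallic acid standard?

Best answer: You're comparing a mixture with a pure standard, so ask whether anything extra can take part in the detection chemistry. An ingredient that is nearly silent alone can still amplify another's response.

One amino acid does just that in FRAP. Cysteine, at your twofold ratio, can roughly double gallic acid's signal, probably through reactions with the oxidised phenol. People mask it with mercury(II), or switch to CUPRAC for a total.

That bias depends on a thiol group, though, and glycine contains no sulfur. Neither it nor the salt reduces the reagent, leaving gallic acid as your only reductant. Expect a match within your usual pipetting scatter, and read the sample straight off your normal calibration curve.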